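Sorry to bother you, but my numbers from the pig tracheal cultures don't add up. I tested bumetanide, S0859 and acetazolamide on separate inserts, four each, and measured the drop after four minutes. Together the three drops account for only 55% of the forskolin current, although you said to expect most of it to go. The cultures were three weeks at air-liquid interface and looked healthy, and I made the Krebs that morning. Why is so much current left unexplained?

It's no bother, and your cultures are probably fine. The likeliest explanation is that drops measured on separate inserts needn't add up. When you block chloride entry with bumetanide, bicarbonate secretion can partly take over, and the reverse also happens. Most of the current should go only when the routes are blocked together.

Four minutes is also early. Basolateral drugs have to cross the filter, and S0859 and acetazolamide may need 10 to 20 minutes. Look at your existing traces first, because if they were still falling, you have underestimated the drops.

Next time, add 100 µM apical amiloride, then forskolin, and wait for a plateau. Give the same insert 100 µM bumetanide and 30 µM S0859 basolaterally, and 100 µM acetazolamide on both sides. Adding them together answers your question fastest, while adding them in turn shows what each removes from the remainder. Either way, wait until the trace levels off, and run a matched DMSO insert to correct for rundown.

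If plenty remains, check your denominator. Total current includes the baseline, and without amiloride that includes sodium absorption, which these drugs don't target. Then try chloride-free, bicarbonate-free buffer to establish how much is really anion secretion. For a CFTR blocker, choose GlyH-101, since CFTRinh-172 can work poorly in pig airway.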